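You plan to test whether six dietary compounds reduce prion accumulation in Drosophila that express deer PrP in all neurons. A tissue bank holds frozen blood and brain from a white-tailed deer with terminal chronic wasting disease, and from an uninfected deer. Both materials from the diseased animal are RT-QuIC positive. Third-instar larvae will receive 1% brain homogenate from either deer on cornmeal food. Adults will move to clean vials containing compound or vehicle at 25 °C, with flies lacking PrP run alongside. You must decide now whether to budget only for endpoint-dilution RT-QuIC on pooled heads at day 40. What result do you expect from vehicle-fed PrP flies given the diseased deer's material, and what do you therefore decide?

The inoculum is brain from a terminally affected deer, so it should be rich in prions, and the flies make deer PrP in their neurons. That provides a matching substrate with little sequence barrier. The positive blood does not affect the forecast, since the larvae never receive it. Larval feeding followed by forty adult days at 25 °C gives a reasonable opportunity for uptake and propagation.

The homogenate is also a source of ready-made seeds, so leftover inoculum could look like replication. However, gut clearance around pupation, clean adult vials and sampling only heads should all reduce carryover. Exposed flies lacking PrP will show roughly what remains. Neuronal PrP might aggregate spontaneously with age, but the PrP flies given uninfected brain cover that, along with any effect of eating brain tissue.

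Fly heads bring eye pigments and lipids into the reaction, which can dampen fluorescence or inhibit seeding. That matters mainly in the most concentrated samples, and endpoint dilution should move beyond it. Cornmeal could bind some inoculum, but it is still eaten, and all groups share the same exposure before treatment begins.

The compounds deserve a little more thought, because some dietary molecules inhibit amyloid growth or interfere with thioflavin fluorescence. Carried into the assay, they could mimic protection. The amount in a head should be small and heavily diluted at the endpoint, so this is a reason to check hits rather than buy another platform. Nor do you need protease-resistant PrP on a blot or a locomotor defect to answer a question about seed accumulation.

I expect vehicle-fed PrP flies given diseased brain to be clearly positive at day 40, across several dilutions, with uninfected controls negative and flies lacking PrP negative or much weaker. I would budget only for endpoint-dilution RT-QuIC. Use several head pools from independent vials per group, and spike a known seed into uninfected, compound-fed head extract for any apparent hit. I am fairly confident of a usable positive signal, though less sure of its titre and therefore of how small a reduction you could detect.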